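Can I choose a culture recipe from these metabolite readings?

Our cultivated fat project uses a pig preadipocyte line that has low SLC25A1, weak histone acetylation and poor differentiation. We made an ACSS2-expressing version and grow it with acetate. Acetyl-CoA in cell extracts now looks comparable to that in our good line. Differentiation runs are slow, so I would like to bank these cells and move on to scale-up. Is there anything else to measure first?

Readings like yours come from extracting whole cells, which mixes acetyl-CoA from every source and compartment. The total can look healthy while the supply that controls fate remains inadequate. In airway basal cells with impaired citrate export, ACSS2 lifts that total, yet with acetate it further suppresses ciliated differentiation. Imported citrate gives partial recovery. Distinct pools are only an inference, and acetate restores histone acetylation in some other cells, so your line needs its own differentiation test before scale-up.

Check for SLC13A5, the citrate importer, and express it if it is absent. Differentiate those cells with and without citrate, verifying that intracellular citrate goes up. Also compare wild-type and transport-dead SLC25A1 at equal protein levels to learn whether export is really limiting.

Alongside these, test ACSS2 and acetate singly, together and omitted, in both your good and poor lines. Assay the base medium too, as it may already contain saturating acetate.

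Choose the recipe by early accessibility and H3K27 acetylation at PPARG and, above all, by the fraction of cells that become adipocytes.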